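A plasmid entering a bacterium may be destroyed even after the cell's restriction–modification locus has been deleted. Losing the locus's methyltransferase can awaken a different nuclease, which cuts methylated DNA. Transformants remain scarce, and the deleted defence seems to have been worthless.

Similarly, the endothelial surface protein annexin A2 is shortened both by plasmin and by a chymotrypsin-like enzyme. Their products nearly coincide on a blot, so inhibiting plasmin can seem ineffective. In each case, a surviving activity disguises the loss of another.

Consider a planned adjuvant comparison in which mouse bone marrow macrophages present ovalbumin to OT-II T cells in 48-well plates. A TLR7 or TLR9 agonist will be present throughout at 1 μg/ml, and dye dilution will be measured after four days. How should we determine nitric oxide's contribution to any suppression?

An undivided cell, like a missing colony, doesn't reveal what stopped it, and lifting one obstacle achieves little while another stands. Nitric oxide corresponds to the deleted defence or to plasmin. The likely second activity is prostaglandin E2, which these agonists induce alongside it in GM-CSF dendritic cultures. If macrophages behave likewise, a single inhibitor will understate nitric oxide's role. Since both mediators would already be present, as the proteases are, a more selective block wouldn't help.

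Set up four arms: solvent, the nitric oxide synthase inhibitor L-NMMA at 40 μM, the cyclooxygenase inhibitor indomethacin at 10 μM, and both. Comparing the pair with indomethacin alone should expose any concealed contribution. Report uninhibited suppression, nitrite and prostaglandin E2 separately, because on sparse dendritic cell evidence, low values track expansion in mice better than rescued proliferation does. Confirm the ranking about eleven days after immunisation.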